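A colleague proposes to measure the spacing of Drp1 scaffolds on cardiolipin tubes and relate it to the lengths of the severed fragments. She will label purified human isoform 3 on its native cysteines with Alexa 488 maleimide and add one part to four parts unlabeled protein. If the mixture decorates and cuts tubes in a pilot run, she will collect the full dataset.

The pilot could pass with an inactive probe. Four fifths of the protein would be unlabeled, so cutting would say little about the molecules she can see. Decoration is no safeguard either: this conjugate loses virtually all lipid-stimulated GTPase activity, yet some preparations still bind.

She should replace it. C-terminal mEGFP is one usable choice, and N-terminal mEGFP or BODIPY-FL iodoacetamide may also do. None can be taken on trust, because GFP on either end can remove over half the activity and experience differs from one lab to another.

After spinning out aggregates, she should test the new probe in isolation. It needs to remain on 25 mol% cardiolipin tubes after a ten-minute incubation and a wash. It also needs to release phosphate from GTP faster when cardiolipin liposomes are present, with wild type assayed in separate wells.

Once the C-terminal fusion meets both conditions, she should collect her spacing data with 0.5 µM each of fusion and unlabeled Drp1, comparing cutting with wholly unlabeled protein on tubes of equal radius.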